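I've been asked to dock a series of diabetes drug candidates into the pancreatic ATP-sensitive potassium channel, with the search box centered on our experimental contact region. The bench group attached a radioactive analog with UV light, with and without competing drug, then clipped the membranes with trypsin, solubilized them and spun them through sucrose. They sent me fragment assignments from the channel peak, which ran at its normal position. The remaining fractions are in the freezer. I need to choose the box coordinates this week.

My box could miss the main contact if I trust this list alone. A clipped channel might drop a heavily labeled domain in detergent and still sediment normally.

I'll request label and protein gels of all fractions and the pellet, with mass spectrometry on every competable band. Upper bands could be channel pieces mixed with other drug-binding proteins. I'll add up each channel fragment's competable signal, adjusted for loading. I also need purified channel labeled, digested and run directly, since labeled bands there that the peak lacks would suggest loss. Then I'll place the box.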